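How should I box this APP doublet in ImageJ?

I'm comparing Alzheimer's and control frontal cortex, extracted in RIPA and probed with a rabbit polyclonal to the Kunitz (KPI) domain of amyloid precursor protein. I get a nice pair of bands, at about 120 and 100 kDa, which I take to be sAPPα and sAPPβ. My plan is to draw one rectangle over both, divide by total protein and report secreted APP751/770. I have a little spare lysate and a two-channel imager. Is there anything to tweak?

Box just the top band, verify it with cleavage-specific antibodies, and label it "APP-KPI immunoreactivity".

Your pair may well not be α and β. In human cortex, anti-KPI can pick up something near 100 kDa that antibodies to neither cleaved end recognise. It could be immature APP, or APLP2, which has its own KPI domain. Your rectangle would add it to every lane, and if it varies with disease you could gain a false effect or lose a real one. Here is what I would do.

1. Pool your spare lysate and run it on a 7.5% gel. Put your rabbit antibody in one channel and a mouse cleavage-specific anti-sAPPα in the other. If your anti-sAPPβ is also rabbit, use duplicate lanes. If you run short, co-probe the study membranes.

2. Look for KPI signal on top of the higher sAPPα band, and write down where it sits against the ladder. Don't be reassured if your 100 kDa band lies near the lower sAPPα band. That one is from APP695, which contains no KPI.

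3. Make a snug rectangle for the top band and reuse it across lanes. Use the lane profile to set its bottom edge at the low point between bands, and keep your background area off both. Check it against the overlay wherever you have one.

4. Normalise to total protein as planned. Keep the bottom band in an "unidentified" column, and decide what to do with smeared lanes before you see the diagnoses.

5. Get your secretion result from the higher band on the sAPPα and sAPPβ blots. RIPA extracts full-length APP too, and spinning harder won't remove it. It differs by only 5–10 kDa, so it can hide in your top band. The alternative is a fresh detergent-free, high-speed supernatant, shown to lack full-length APP with an antibody to the cytoplasmic tail.

The extra band is documented for only one antiserum in a handful of extracts, so trust your own overlay.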